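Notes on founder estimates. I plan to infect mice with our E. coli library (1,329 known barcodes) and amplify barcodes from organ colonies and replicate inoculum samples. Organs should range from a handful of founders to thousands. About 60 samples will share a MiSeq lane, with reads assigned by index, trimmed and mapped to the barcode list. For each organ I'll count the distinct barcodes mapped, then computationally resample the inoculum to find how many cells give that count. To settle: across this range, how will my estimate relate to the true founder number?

Let's start with what we count. A barcode scores the same whether it has one read or fifty thousand, so we need to ask where stray reads could come from. Sequencing errors rarely turn one known barcode into another if the sequences are well separated. But a read assigned to the wrong sample carries a real library barcode and maps perfectly, and our lane includes inoculum samples and rich organs containing nearly all of them.

How much misassignment would matter? Suppose we get roughly 300,000 reads per sample. MiSeq is less prone to index hopping than patterned flow cells, but index misreads, mixed clusters and primer contamination still occur. At a rough rate of 0.01 to 0.1%, each sample receives 30 to 300 foreign reads, contributing tens to a couple of hundred distinct barcodes. An organ with five founders could easily look like one with fifty or more. To keep it accurate, we'd need no more than a few strays per million reads. Resampling the inoculum won't correct this, because it treats every barcode as a founder's descendant.

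At the other end, we might worry about saturation. With an even library, 1,000 founders give about 700 barcodes, 3,000 give about 1,190 and 5,000 give about 1,300. Resampling accounts for that curve, so we mainly lose precision as it flattens.

So we should expect severe overestimates for organs with few founders, levelling off at a false floor of probably tens to hundreds. Estimates should be reasonable from the high hundreds to a few thousand, then become lower bounds near saturation. We should use unique dual indexes, measure the background with single-barcode controls in the same lane, and remove barcodes below that background before counting. In sparse organs, true founders should generally stand well above the tail of stray reads.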